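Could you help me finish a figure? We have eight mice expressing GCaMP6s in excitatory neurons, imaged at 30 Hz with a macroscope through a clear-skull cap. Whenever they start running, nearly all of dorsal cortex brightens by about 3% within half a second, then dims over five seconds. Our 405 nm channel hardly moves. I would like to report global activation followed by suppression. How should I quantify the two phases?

Measuring those phases now could overstate the activation and report suppression that never happened. Through cleared skull, that same shape can appear in mice carrying only GFP. Less blood in the light path brightens the picture, and this can be fast. Your quiet 405 nm channel does not exclude it, because absorption and penetration depend on wavelength.

Your priority is a GFP-only cohort with the same cell targeting, cap, optics and wheel. In both cohorts, compute ΔF/F = (F − F0)/F0 from a pre-run baseline, apply the same correction, and compare each region at similar speeds. Whatever remains in GFP, early or late, estimates uncorrected artifact. Report GCaMP minus GFP, resampling mice and then onsets for confidence intervals. The difference is approximate because brightness and background vary.

For new surgeries, consider glass windows, which should largely eliminate the fast artifact while leaving the slow one. That expectation rests on limited evidence, so include GFP animals there too.

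Running does activate cortex, but for now describe a fluorescence change whose neural share is undetermined.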